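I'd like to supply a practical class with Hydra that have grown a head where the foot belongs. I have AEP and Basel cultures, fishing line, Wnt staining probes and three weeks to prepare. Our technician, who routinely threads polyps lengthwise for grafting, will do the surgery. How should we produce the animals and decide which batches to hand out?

Most people would worry about tearing the polyps, but your technician's experience covers that. I would concentrate on batch selection, where a stain could end up substituting for a working structure. Having an ingredient is easier than achieving its function: zinc-finger protein preparations can look perfect on a blot and still reveal no DNA-binding preference.

Your probes could likewise approve batches with nothing for students to see. Transverse impalement induces Wnt genes in AEP, Basel and 105, but gives ectopic heads only in the last two. AEP probably fails after lengthwise threading as well.

Take Basel, remove head and foot, and immediately thread lengthwise for 12 hours. Then amputate the oral half, or its regenerating end will suppress nearly all aboral heads. Rehearse once to learn your yield, and choose animals by tentacles at the aboral end on day four.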